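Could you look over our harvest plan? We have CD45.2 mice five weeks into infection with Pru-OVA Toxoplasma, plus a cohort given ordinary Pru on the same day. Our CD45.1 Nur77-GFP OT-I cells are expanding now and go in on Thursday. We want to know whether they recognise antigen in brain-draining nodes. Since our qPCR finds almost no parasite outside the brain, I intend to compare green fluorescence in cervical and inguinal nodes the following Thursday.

I would change both your readout and your control. A week after transfer, expanded cells may show the same GFP with or without antigen, although complete loss of a division dye can be roughly five times as common with it. Inguinal nodes can also match cervical nodes, even with qPCR results like yours.

1. Rest the cells, record their starting GFP, and label them with CellTrace Violet just before injecting both cohorts intravenously.
2. On day seven, process cervical nodes, inguinal nodes and brain separately.
3. Identify donors by CD45.1, and place the fully diluted gate on unlabelled host CD8 cells.
4. Calculate F = 100 × fully diluted donors / all donors.
5. Within each node type, subtract mean F for Pru from mean F for Pru-OVA. Call stimulation antigen-dependent if the difference stays positive across repeats, with experiment as a block.

Expect fully diluted donors to accumulate in brain only with OVA. The reporter problem has not been widely tested, so keep GFP and see whether it distinguishes your cohorts. To claim that recognition happened in the cervical nodes themselves, add an earlier harvest, since divided cells recirculate.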